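How much has to go right before a positive becomes visible? For a phage to leave a plaque, or hole, in a bacterial lawn, it must reproduce and then spread through agar repeatedly. Some phages reproduce on a strain without achieving that spread, so plaque counts understate their host range.

For bacteria to clear agar containing the sugar polymer levan, they must cut the chains, and probably cut them quite small. Some highly active clones produce a cloudy zone instead, and get passed over. In both assays, a process that goes only part of the distance is recorded as never having begun.

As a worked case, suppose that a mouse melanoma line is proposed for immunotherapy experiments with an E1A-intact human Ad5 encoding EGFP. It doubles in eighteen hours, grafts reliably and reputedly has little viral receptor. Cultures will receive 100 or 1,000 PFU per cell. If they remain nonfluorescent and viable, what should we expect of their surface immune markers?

Fluorescence and death, like plaques and clearing, come some distance along the process. Entry and early gene expression correspond to the unseen reproduction or the first cuts. Predicting no change would therefore assume too much, and could eliminate a good model.

The markers may well rise. Dark, healthy mouse tumor cells can express E1A, display more MHC I and CD80, and respond in vivo, though each pairing of line and virus needs testing. Blot for E1A at 24 and 48 hours, with immediately washed and permissive human controls, and keep the line if new protein appears. Then stain at about 100 PFU per cell, comparing the whole live population with mock-treated cells and using no EGFP gate.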